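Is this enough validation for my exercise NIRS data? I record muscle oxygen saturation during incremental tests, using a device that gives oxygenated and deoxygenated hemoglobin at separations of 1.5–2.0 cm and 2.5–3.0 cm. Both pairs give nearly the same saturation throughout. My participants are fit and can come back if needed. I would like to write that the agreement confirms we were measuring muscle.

Bring everyone back, measure adipose thickness at the probe site, and plot each person's saturation fall against it. Include the leanest people. Take the fall from light exercise to exhaustion, fit fall = a + b × thickness separately for each pair, and report b with its confidence interval. A negative b supports dilution by fat, provided sex or fitness does not explain it. A flat line is inconclusive if your participants are few or similarly built.

Your agreement cannot do this job. Multi-distance processing removes most of the effect of thin absorbers such as pigment, but fat lies within the volume that both pairs sample. It desaturates less than working muscle, so both can understate the fall together.

Next, add oxygenated and deoxygenated hemoglobin to get HbT, and calculate 100 × (HbT_long − HbT_short)/HbT_short. Muscle holds more hemoglobin than fat, so a positive value points to layering.

For now, write only that the choice of separation made little difference and that fat's contribution is unknown. If falls shrink with thickness, call them probably attenuated.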